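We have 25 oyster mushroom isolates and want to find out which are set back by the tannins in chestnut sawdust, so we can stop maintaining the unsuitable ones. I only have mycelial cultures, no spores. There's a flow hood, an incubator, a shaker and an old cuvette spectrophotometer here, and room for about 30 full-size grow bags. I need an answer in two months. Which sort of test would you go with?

I'd measure mycelial growth through your actual sawdust in tubes, then fruit the best isolates in bags. This needs no spores, and it avoids the spectrophotometer, which reads clumpy mycelium poorly.

Pack large test tubes or narrow jars to equal density with chestnut or a low-tannin control such as poplar, matching particle size, supplements and moisture (about 60%). Sterilise them, add a 5 mm plug from a fresh colony edge and incubate at 25 °C. Three replicates make 150 tubes. Mark the front every two or three days for two weeks, noting density too. Compare each isolate's rate on chestnut with its own control, so that naturally slow growers aren't mistaken for sensitive ones.

Start grain spawn of everything at the same time. By week three or four, you can put the best four and one poor performer into three bags of each wood, making 30. That should show colonisation by your deadline, though slower strains may not have fruited.

If tubes are impractical, compare colony diameters on malt agar with and without a hot-water extract of the sawdust. To implicate tannins specifically, add filter-sterilised chestnut tannin to cooled agar at about 0.1, 0.5 and 1%, matching pH. Browning around colonies reflects oxidation and doesn't itself mean sensitivity.

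Drop only the consistently poor isolates, and keep refrigerated backup slants until you've seen yields.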